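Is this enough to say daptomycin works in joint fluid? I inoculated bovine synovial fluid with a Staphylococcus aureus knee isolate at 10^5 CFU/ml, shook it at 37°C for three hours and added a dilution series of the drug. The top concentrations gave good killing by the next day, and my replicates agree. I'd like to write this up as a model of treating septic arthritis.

That claim could overstate efficacy, because you may have dosed before sizeable aggregates formed. Infected joints can harbour both microscopic aggregates and visible clumps, which may respond differently. Under your conditions, allow approximately 6 hours for 5–30 µm aggregates and 9 for clumps you can see. Reports are mixed, with some setups clumping within 1–2 hours, so establish your own times by microscopy using the same isolate, fluid lot and vessel. Then repeat the experiment, adding daptomycin as each size is reached, and report the two results separately.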